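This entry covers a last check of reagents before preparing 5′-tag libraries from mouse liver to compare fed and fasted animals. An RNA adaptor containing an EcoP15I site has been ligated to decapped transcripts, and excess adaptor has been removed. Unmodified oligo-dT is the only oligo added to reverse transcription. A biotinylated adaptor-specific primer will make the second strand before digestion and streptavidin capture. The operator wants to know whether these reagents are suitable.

Keep the unmodified oligo-dT and follow the usual protocol. Adding 5′ biotin-TEG to that primer is useful in template-switching libraries, where it suppresses primer-containing byproducts that may form when reverse transcriptase moves from the primer onto the switching oligo. Here, the adaptor was attached by ligation and reverse transcription contains no switching oligo, so that route is absent. Biotinylating the oligo-dT would simply load the beads with unwanted poly(A) ends. Leave biotin on the second-strand primer alone, then digest and capture normally.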